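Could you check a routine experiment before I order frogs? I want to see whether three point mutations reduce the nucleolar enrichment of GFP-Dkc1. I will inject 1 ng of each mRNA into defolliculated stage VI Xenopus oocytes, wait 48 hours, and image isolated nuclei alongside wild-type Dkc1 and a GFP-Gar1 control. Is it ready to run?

Your readout assumes that newly translated protein can get into a body that was built earlier. When the subunits already there are long-term occupants, even a fully functional copy can be left waiting, and good and bad versions become indistinguishable.

Here, wild-type Dkc1 would look as diffuse as the mutants, so you could miss a real defect. Bright Gar1 would reassure you falsely, because it shows only that Gar1 can get in.

The plan therefore needs different cells. Tagged Dkc1 enters the oocyte nucleus without detectably concentrating in nucleoli, probably because the existing complexes rarely release it, whereas in embryos it does concentrate. Inject one- or two-cell embryos, trying 100–500 pg, and image after gastrulation, about a day later. Establish that wild type gives a nucleolar-to-nucleoplasmic ratio clearly above one, and then score the mutants at the same dose.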